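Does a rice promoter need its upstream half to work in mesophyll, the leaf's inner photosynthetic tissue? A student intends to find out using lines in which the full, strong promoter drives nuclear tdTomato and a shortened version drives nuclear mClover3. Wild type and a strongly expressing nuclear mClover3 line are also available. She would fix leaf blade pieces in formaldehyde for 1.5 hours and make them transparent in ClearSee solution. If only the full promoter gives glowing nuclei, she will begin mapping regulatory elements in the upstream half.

The two promoters drive different fluorescent proteins, so the comparison changes two things at once.

**1. Would dark mClover3 nuclei show that the upstream half is needed?**

They would not. In cleared rice mesophyll, well-expressed nuclear tdTomato stays bright after 1.5 hours of fixation, whereas mClover3 is hard to detect. The preparation alone could produce her expected result.

**2. How should she prepare the mClover3 leaves?**

She should scrape the upper surface two or three times with a razor blade, then fix 5 mm pieces under vacuum for three hours in fresh 4% formaldehyde with 0.1% Silwet L-77. After two washes in phosphate-buffered saline, they need at least four days in ClearSee. Wild type and the strong mClover3 line get identical treatment and microscope settings.

**3. What if the shortened promoter still gives no signal?**

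It could be weak, and detection of weak expression after clearing is not established. She should image freshly scraped live pieces beside both controls, confirming that the mesophyll survives scraping. She should start mapping only if the shortened promoter also gives little or no live signal while the positive control glows.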